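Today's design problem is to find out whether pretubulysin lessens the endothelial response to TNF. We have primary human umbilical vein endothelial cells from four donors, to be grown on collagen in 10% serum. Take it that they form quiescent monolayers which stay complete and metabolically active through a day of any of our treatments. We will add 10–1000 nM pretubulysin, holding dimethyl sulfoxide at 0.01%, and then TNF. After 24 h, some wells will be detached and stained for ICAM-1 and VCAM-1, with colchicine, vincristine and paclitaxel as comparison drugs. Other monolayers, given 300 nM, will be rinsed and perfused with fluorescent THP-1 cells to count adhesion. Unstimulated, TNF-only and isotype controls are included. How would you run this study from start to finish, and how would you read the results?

We would read lower ICAM-1, VCAM-1 and adhesion as a weaker TNF response. Dying or missing endothelium could mimic that, but our monolayers remain complete and metabolically active throughout treatment, so toxicity is not the explanation.

We therefore pretreat confluent cells, add TNF, detach gently at 24 h, and measure isotype-corrected median fluorescence by flow cytometry. We scale each donor between unstimulated and TNF-only values, fit dose curves, and compare the other drugs for a shared microtubule effect. After rinsing, we perfuse THP-1 cells at fixed shear and count coded fields, treating donors as our four replicates. Dose-dependent marker loss with reduced adhesion means that pretubulysin dampens endothelial activation.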